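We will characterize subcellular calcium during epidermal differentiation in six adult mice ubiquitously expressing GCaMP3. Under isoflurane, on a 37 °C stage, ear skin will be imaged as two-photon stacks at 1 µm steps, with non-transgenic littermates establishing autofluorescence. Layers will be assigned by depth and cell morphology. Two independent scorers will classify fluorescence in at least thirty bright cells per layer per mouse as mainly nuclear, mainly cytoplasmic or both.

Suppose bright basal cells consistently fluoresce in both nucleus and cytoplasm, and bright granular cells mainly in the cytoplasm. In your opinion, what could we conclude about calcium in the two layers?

GCaMP3 brightness depends on both calcium and the amount of indicator present, so I want to compare how quickly each moves. Buffered calcium diffuses at roughly 10–50 µm² per second and passes readily through nuclear pores, so it should equilibrate across a nucleus within about a second. GCaMP3, at roughly 50 kDa, is near the size where passive passage becomes very slow, taking minutes to hours. A lasting difference in indicator concentration is therefore much easier to maintain than a lasting calcium gradient.

Could that be large enough? A twofold shortage of nuclear indicator could readily earn a score of mainly cytoplasmic. That is plausible here: basal cells divide, letting cytoplasmic protein into reforming nuclei, while granular cells have stopped dividing and are remodelling their nuclei for destruction. Neither negative littermates nor agreement between scorers would expose this.

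I also consider axial blur, roughly 2 µm, which is comparable to a flattened granular cell's thickness. However, it would tend to fill in a dark nucleus, so it is a poor explanation for this pattern.

I would conclude that the distribution of fluorescence differs between layers, most likely because functional indicator is scarcer in granular nuclei. You could not conclude that calcium rises throughout basal cells but only in the cytoplasm of granular cells. To test that, I would use a ratiometric sensor with its reference fluorophore fused to it, or saturate the indicator with ionomycin and calcium in explants. Nuclei that stay dark at saturation lack working indicator.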